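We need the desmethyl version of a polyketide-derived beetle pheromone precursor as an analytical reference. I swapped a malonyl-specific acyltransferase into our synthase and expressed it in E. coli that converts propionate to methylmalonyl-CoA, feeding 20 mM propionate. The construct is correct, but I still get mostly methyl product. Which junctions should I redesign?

Leave the junctions for now. Your cells have plenty of methylmalonyl-CoA and probably very little malonyl-CoA, so even a working swap can make mainly methyl product. Add matC and matB to import and activate malonate, then feed 20 mM neutralized sodium malonate at induction, keeping the propionate. This can move the ratio more than a hundredfold, though domains vary. Run both hosts with and without malonate, check that the desmethyl titre itself increases, and judge from the supplemented matBC culture. If nothing moves, verify that malonyl-CoA increased before recloning.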